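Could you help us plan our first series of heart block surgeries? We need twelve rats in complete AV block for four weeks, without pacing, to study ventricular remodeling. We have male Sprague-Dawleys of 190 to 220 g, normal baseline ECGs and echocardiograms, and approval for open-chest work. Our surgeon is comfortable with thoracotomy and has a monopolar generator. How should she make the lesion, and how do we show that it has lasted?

Have her burn from the surface with a smooth, blunt tip about 0.8 mm across. A needle looks like the natural way to reach a buried node, but once energized it adheres, and pulling it free tears the heart. That can cost about half your animals. Keep the blunt tip narrow, too, because at 2 mm it usually contacts the aorta, with fatal results.

Under your approved anesthesia, ventilation and pain relief, she should proceed as follows.

1. Cut about 3 cm of straight 0.8 mm wire, round and polish one end, and attach it to the pencil with insulating tape.
2. Enter the right third intercostal space. Hold back the right auricle with a pointed cotton swab, as forceps or stitches may slip or injure it.
3. Identify the fat pad lying between the auricle and aortic root. Set the tip lightly on the myocardium between that pad and the aorta. It must neither pierce the muscle nor touch the vessel.
4. Coagulate at 20 W for 5 seconds or 25 W for 3 seconds. Pilot these on your unit, giving lower power more time.
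5. Check for a slow, regular escape rhythm unrelated to the P waves. If conduction persists after one minute, apply current once more.
6. Monitor closely for two hours, when deaths and recovery of conduction are most likely.

Record five minutes of ECG at one, two and four weeks. Confirm nodal fibrosis by trichrome against shams given tip contact without power, and expect ejection fraction to fall. Such short ECGs cannot rule out occasional conducted beats.

You can hope for durable block in most rats, but laboratories report mixed outcomes, and some succeed with needles in older females. Check with a small first batch, counting four-week block against every rat operated on. If any bleed, inspect tip diameter, finish and distance from the aorta before changing anything else.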